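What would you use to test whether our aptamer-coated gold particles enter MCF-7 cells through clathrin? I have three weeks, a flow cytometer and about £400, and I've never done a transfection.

I'd use a small inhibitor panel, with fluorescent transferrin as the positive control for clathrin uptake. It needs no transfection, and chlorpromazine, Dynasore and labelled transferrin should roughly fit your budget. Your particles need a fluorescent label, such as Cy5 on the aptamer. Check their brightness first, because gold quenches nearby dyes. Side scatter can work for larger particles, and ICP-MS is a good alternative if someone local runs it.

Spend week one finding tolerable doses. Try chlorpromazine at 5 to 10 µg/mL and Dynasore at 40 to 80 µM, pretreating for 30 minutes in serum-free medium, since serum weakens Dynasore. Add transferrin at about 10 µg/mL for the last 10 minutes of a mock particle incubation, then strip the surface with a brief, cold acid wash. Aim for at least 70% inhibition with around 90% viability.

In week two, give the particles for an hour with the drugs still present, on three separate days. Include vehicle, cells without particles and scrambled aptamer if you have it. Wash, trypsinise, add a viability dye and compare background-subtracted medians from 10,000 live single cells. MCF-7 cells clump, so strain them first. Check too that the particles stay red in your medium, as purple suggests aggregation, which can change the route.

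Estimate surface binding for vehicle and each drug, since pretreatment may reduce attachment, which would look like blocked entry. Pretreat at 37 °C, add particles at 4 °C and lift these cells with cold EDTA, as trypsin can remove the aptamer's target.

Keep week three for repeats. If the drugs disagree, 0.45 M sucrose is a nearly free third test, although a blunt one.

If particle uptake falls alongside transferrin with both drugs, and proportionally much more than binding, you can call it consistent with clathrin-mediated entry. If binding falls similarly, lost attachment could explain the result. If transferrin falls and the particles don't, clathrin is unlikely to be the main route. Both drugs have off-target effects, so a firmer claim would need clathrin heavy chain siRNA, which I'd save for when you have more time and help.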